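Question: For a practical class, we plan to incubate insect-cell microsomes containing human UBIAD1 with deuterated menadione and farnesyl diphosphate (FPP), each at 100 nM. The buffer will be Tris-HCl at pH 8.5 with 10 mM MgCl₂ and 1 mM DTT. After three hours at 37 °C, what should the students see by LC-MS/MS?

Best answer: Your buffer carries a supplement customary for the whole enzyme family, and such defaults can hinder one reaction while helping another. Trouble requires a substrate whose reaction is hindered. For microsomal UBIAD1, that is geranylgeranyl diphosphate: added magnesium can depress its conversion to MK-4 and make the enzyme look feeble. Labs differ on this, so anyone using that donor should check their own preparation.

Your only donor, however, is FPP, for which the effect runs the other way. Its reaction, like that of geranyl diphosphate, is stimulated by magnesium up to 30 mM. Keep the 10 mM MgCl₂, run the class as planned, and expect deuterated MK-3.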